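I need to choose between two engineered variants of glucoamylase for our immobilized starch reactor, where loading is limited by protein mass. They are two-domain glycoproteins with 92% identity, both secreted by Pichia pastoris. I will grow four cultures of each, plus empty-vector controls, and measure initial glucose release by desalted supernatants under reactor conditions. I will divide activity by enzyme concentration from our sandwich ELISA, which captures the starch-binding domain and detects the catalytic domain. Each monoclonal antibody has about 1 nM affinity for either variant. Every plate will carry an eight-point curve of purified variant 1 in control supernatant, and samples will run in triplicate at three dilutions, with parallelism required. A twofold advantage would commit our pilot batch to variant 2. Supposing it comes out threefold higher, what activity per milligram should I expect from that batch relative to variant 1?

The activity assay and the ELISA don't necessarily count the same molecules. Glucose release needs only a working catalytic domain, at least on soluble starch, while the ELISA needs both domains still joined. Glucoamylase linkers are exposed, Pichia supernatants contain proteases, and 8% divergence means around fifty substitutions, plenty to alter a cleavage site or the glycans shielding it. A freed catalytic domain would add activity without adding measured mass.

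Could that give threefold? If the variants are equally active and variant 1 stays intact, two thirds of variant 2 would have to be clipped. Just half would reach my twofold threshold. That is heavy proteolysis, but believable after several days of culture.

Would ruling out clipping be enough? I would still be reading variant 2 against a curve made from variant 1. Each antibody binds both well on its own, but that says little about what fraction of captured molecules can also bind the detector. Those substitutions, or altered glycans, could change how the catalytic domain is presented on the plate. A constant shortfall in signal looks exactly like a more dilute sample, so it would pass parallelism and recur in all four cultures. I don't know that this happens, but it could account for the entire advantage.

So the result would give me no reliable figure for the batch yet. I'll purify a small amount of each variant from these supernatants, using a gel to exclude clipped material, and quantify both by A280. Running those known amounts on one ELISA plate will show whether variant 2 needs its own standard. The pilot goes to variant 2 only if its activity per independently measured milligram is at least twice that of variant 1.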